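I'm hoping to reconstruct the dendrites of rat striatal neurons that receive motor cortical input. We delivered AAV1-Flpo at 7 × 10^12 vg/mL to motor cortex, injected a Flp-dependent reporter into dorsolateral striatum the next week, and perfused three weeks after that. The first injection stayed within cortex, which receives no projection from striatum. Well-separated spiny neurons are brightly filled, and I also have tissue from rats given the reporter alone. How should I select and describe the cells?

You can treat them as putative recipients of motor cortical input and begin reconstructing. Retrograde AAV1 uptake would complicate that reading if spiny neurons had axons at your injection site, as they would after a pallidal injection. Your virus stayed in cortex, and this connection runs one way. There is therefore no competing retrograde population to map with an additional tracer.

First, image the reporter-only tissue at your experimental settings. Experience with transsynaptic AAV1 is mixed between laboratories, so verify that the filling depends on Flp in your own preparation and recurs across rats.

Next, sample isolated neurons systematically across the labeled area, rather than choosing the brightest. Collect confocal stacks, trace the dendrites, and flag any branches cut at the section surface. Measure length and branching, then summarize by rat.

In the paper, attribute the labeling to anterograde transsynaptic spread. Keep the word "putative," because demonstrating a functional input to any one cell would take optogenetic recording.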